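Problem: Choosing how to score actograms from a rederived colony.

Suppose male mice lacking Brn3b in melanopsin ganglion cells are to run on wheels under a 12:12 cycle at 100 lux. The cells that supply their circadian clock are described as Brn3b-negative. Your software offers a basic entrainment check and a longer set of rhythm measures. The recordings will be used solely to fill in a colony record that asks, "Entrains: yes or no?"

Solution: Use the basic check.

Simple scoring misleads when a pass is taken to mean that entrainment is normal, or that the supposedly negative cells escaped the deletion. Embryonic loss of Brn3b shrinks the M1 cells projecting to the suprachiasmatic nucleus. Knockout males also have weaker rhythms, run more in the light, and start earlier and less consistently. A project about entrainment quality would have to measure those features.

Your record asks only whether each animal locks to the cycle. These males do entrain at 100 lux, and ordinary scoring establishes that.

Let the mice settle into the schedule, then plot successive days as an actogram. Mark each day's activity onset and fit a line through the marks. An entrained mouse keeps a period of 24 hours and a consistent relationship to lights-off, while a free-running mouse drifts progressively. A somewhat early or scattered onset is acceptable as long as it does not drift.

Enter "yes" for each mouse that stays locked to the cycle and "no" for any that runs free.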